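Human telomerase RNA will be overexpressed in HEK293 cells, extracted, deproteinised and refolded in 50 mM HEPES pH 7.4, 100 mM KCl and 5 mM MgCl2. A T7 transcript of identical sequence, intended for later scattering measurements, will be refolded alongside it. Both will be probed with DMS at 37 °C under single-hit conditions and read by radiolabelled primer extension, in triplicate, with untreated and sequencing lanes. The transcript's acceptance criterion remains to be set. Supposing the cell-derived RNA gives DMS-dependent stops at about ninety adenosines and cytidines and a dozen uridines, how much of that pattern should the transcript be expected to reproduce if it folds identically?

The criterion should include only those signals that two identically folded molecules would be obliged to share. DMS methylates adenosine N1 and cytidine N3 where they are accessible, and both products stop reverse transcriptase. These positions report on pairing in either preparation. Residual protein could protect some in the cellular sample, but deproteinisation and parallel refolding largely remove that concern. Potassium may support a quadruplex in the guanosine-rich 5′ region and cause polymerase pausing, but both RNAs see the same salt, and the untreated lanes identify such stops.

The uridines need a separate explanation. Uridine N3 is mostly protonated at pH 7.4 and reacts weakly, so a dozen clear stops would be unusual under single-hit conditions. Misassignment by one nucleotide is possible, since extension halts just before the methylated base, but sequencing lanes allow that offset to be applied consistently. Nicks and natural blocking modifications would also appear without DMS, and so cannot account for these bands.

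Identical sequence, however, does not guarantee identical chemistry. Telomerase RNA made in human cells can carry pseudouridine, which survives extraction, reads as uridine in sequencing lanes and causes no stop by itself. It has two ring NH groups and different ionisation and methylation behaviour, offering a plausible route to a DMS-dependent block, although laboratories report mixed results on whether such stops mark pseudouridine. A T7 transcript made with ordinary UTP contains none. The uridine stops may therefore mark modified bases, and their absence from the transcript would be no evidence of misfolding. That assignment is plausible but unproven, particularly as overexpression may leave modification incomplete.

The transcript should accordingly be expected to reproduce the roughly ninety adenosine and cytidine stops, just under nine tenths of the pattern, with relative intensities agreeing within replicate scatter. The dozen uridines will probably be weak or missing and will be excluded from scoring in advance. Confidence in that criterion is high, because it holds whether or not pseudouridine proves to be the cause.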